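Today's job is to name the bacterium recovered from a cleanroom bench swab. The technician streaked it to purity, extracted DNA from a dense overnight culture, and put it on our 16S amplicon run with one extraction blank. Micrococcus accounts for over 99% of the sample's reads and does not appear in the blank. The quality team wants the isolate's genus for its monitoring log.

A skin-associated genus and a lone blank would worry me if we had sequenced the swab directly. With so little template, reagent contaminants at around one copy per PCR can show up in a sample and miss its blank by chance. But this DNA came from a dense pure culture, whose templates overwhelm a few stray molecules. Those could never supply nearly all the reads. I'll check read quality and the taxonomic match as I normally do, then log the isolate as Micrococcus without further PCRs.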